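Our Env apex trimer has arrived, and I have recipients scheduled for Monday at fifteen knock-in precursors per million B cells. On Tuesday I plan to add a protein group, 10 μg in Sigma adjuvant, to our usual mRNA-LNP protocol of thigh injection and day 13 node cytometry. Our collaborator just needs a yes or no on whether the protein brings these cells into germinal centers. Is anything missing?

A quick "no" from that experiment could blame the protein for a delivery problem. This kind of preparation can leave rare precursors almost untouched after thigh injection while priming them intraperitoneally.

On Tuesday, give the adjuvanted 10 μg intraperitoneally in 200 μL. Base your answer on epitope-specific donor cells in splenic germinal centers on day 13. Run mRNA as usual, and treat thigh-injected protein as a supplementary route control. The effect is not established across formulations, and that control will show whether yours shares it.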